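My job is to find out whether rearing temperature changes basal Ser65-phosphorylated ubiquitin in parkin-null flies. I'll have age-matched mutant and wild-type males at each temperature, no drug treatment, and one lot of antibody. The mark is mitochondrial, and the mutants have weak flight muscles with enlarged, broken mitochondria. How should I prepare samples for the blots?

Antibody variation would be the usual worry in a long blotting series, but a single lot takes care of that.

My instinct is to isolate mitochondria, which means choosing a fraction by where the target ought to be. If damage changes where it goes, I'll measure only the remainder. I remember that engineered bacteria fed fluoride can look unproductive when only their pellets are analysed. Their sugar phosphate product is mostly in the medium, possibly having escaped through injured membranes.

In my flies, the mark sits on the very mitochondria least likely to behave normally. They probably drop out during clearing or shatter and fail to pellet. Whatever the explanation, crude enrichment misses most of the parkin-null accumulation. I could dismiss a real temperature effect because I'd thrown away the organelles that showed it.

I'll therefore lyse whole animals in detergent before any spin. Twelve flies will go into 180 µL of cold RIPA with protease and phosphatase inhibitors, followed by three ten-second rounds of bead-beating and ten minutes on ice. I'll spin at 21,000 × g for five minutes, respin 90 µL of supernatant for ten, and keep 50 µL. Each lane gets 30 µg, normalised to a total-protein stain, with Pink1-null lysate alongside to identify nonspecific bands.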